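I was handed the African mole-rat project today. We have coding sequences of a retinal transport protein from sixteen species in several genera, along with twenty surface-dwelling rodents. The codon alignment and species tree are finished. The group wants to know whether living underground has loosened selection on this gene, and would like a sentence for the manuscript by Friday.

My first instinct is to label every mole-rat branch as test in RELAX. But that imposes one selection intensity, K, and one genus could push it significantly above 1 while another is relaxed. Living in burrows doesn't guarantee that they share a regime.

So I'll fix subclades now from the deepest supported splits, keeping several branches in each. I'll test each, internal branches included, against the same explicitly labelled surface rodents, leave the remaining mole-rats unlabelled, and correct for multiple tests. If the K estimates fall on opposite sides of 1, Friday's sentence must describe the groups individually.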